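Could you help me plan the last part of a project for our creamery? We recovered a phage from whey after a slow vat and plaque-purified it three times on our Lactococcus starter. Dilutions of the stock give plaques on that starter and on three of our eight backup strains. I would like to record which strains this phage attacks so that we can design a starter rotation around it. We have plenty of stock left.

Start by finding out how many phages are in that tube. Even three purifications can leave two unrelated ones together, each attacking different starters, and your plates would look the same.

1. Have the tested stock sequenced and assembled de novo. Examine all well-covered contigs, check suspicious joins against the reads, and look for mixed bases from close relatives.

2. Get electron micrographs of it. Plot capsid sizes and full tail lengths from many intact particles, looking for separate clusters.

3. Should two genomes and two clusters emerge, pair them provisionally by tape measure gene length. The ratio of gene lengths should roughly equal the ratio of tail lengths, which helps only if the tails differ well beyond their scatter.

4. Run genome-specific PCR on plaques from all four susceptible starters, alongside uninfected lawn, and confirm the starters' identities.

5. Try to split any mixture on different starters, then verify and retest each member.

Until then, treat all four starters as vulnerable to the whey-derived stock, and record its purity as unconfirmed.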